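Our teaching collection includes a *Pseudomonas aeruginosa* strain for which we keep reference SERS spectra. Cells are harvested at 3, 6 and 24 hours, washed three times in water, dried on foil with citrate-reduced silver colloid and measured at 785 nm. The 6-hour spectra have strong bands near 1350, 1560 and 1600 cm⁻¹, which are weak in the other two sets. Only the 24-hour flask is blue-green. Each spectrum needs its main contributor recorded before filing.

1. Compare whole spectra with pyocyanin and nucleobase standards on the same colloid. Washing removes medium, but drying appears to release cell contents, so a secreted pigment can still dominate.
2. Assign each harvest separately, ignoring flask colour. Pyocyanin can dominate in late exponential phase yet be insignificant earlier and in cells from blue-green stationary cultures.
3. Measure the filtered final wash and the supernatant of undried cells mixed with colloid. Bands absent from both support release during drying.
4. Repeat on three days at matched cell density, because evidence for this timing is limited and strains differ.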